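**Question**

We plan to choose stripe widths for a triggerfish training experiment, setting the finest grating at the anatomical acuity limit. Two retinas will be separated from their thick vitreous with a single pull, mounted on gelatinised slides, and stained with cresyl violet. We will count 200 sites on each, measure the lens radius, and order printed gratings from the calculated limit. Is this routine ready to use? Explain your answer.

**Model answer**

The routine assumes that a reagent reaches all of a specimen, although part may remain under dense material. Inaccessible portions contribute little signal, so the amount present is underestimated. Cellulose analysts meet this when coarse powders give too little sugar, probably because acid has not penetrated their compact particles.

Here the dye must penetrate whatever vitreous survives the pull. Missed cells would lower the peak density and hence the calculated acuity. The fish might then resolve every grating ordered, leaving its threshold unmeasured, because an undercounted peak sets no upper limit.

The routine is not ready. Triggerfish vitreous can be especially tenacious at the centre and along the horizontal meridian, where ganglion cells are most crowded. Poor staining there probably makes one streak appear as several patches, peaking two to three times too low, even when peripheral counts are ordinary. Collect spare retinas, remove the gel thoroughly without scraping, and re-examine that band before mounting. After staining, compare it with the periphery, and discard any preparation that is faint over the likely peak. Order the gratings only after calculating acuity from evenly stained retinas.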